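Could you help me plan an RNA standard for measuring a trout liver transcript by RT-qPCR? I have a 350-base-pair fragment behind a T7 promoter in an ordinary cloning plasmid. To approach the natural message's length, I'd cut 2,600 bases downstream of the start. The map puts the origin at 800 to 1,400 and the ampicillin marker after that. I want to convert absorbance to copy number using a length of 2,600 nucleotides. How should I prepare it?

Establish that you have one RNA species before doing that conversion. Your template crosses the replication origin, and T7 transcripts can end there even when no terminator is marked. On a pJET1.2 derivative cut beyond the origin and transcribed at 37 °C, roughly half do. It also happens on at least one other plasmid, but for your vector and orientation it is a risk to check.

A short RNA would still carry your PCR target while weighing much less. Treating everything as 2,600 nucleotides would therefore undercount the copies in your standard.

1. Decide whether you need the length. If the fragment alone will do, end the template before position 800 with a complete digest or a reverse primer, and use that RNA's length in the calculation.
2. If you want the long version, prepare three separate digests: one just before 800, one at a site well past the origin, perhaps near 1,900, and one at 2,600. Confirm complete cutting.
3. Transcribe them side by side under your intended conditions. Treat with DNase and run the RNA on a denaturing gel with an RNA ladder.
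4. Look for the same short band, between 800 and 1,400 nucleotides, from both longer templates. If the early cut replaces it with a slightly shorter run-off, suspect the origin. If your long template gives only run-off RNA, keep it.
5. If the origin is responsible, first try enlarging the insert, perhaps with more of the trout cDNA, until all 2,600 nucleotides fit before the origin. An origin-free template is another option. Check this RNA too, because new DNA can bring its own stops.
6. If you cannot redesign, gel-purify the full-length band.

Once you have a single species, remove residual DNA and free nucleotides, measure absorbance, and calculate copies from the confirmed length.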